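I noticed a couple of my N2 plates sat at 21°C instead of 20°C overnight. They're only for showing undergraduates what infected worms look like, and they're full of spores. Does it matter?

No, it doesn't matter, and you can use the plates as planned. N2 grows happily at 21°C, and the microsporidia commonly used with it are routinely grown at up to 25°C. One degree overnight puts the worms roughly an hour or two ahead, which nobody will notice in a demonstration. Just put them back at 20°C.

What could spoil the class is the plates starving or the heavily infected worms dying before the day. If food is running low, chunk some onto a fresh seeded plate, and the infection will travel with them. If the class is more than a few days away, set up that fresh plate about three days beforehand, or hold the worms at 15°C to slow things down.

For the session, put an uninfected plate of similar age beside the infected one, since students spot the smaller, paler worms with fewer eggs much more easily by comparison. The spores themselves need a compound microscope, so mount a few worms on a 2% agarose pad with a little levamisole and look along the intestine at 400 to 1000 times magnification, with DIC if you have it. Take a photograph of a good one beforehand so that they know what to look for.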